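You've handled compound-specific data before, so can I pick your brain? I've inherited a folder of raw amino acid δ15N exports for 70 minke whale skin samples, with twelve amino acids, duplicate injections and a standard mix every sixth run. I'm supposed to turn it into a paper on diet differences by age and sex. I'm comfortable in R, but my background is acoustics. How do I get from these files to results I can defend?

Build one R script from untouched exports to a table with one row per whale. First ask the lab for the run order, chromatograms, accepted standard values and any corrections already applied. Nitrogen needs no correction for added derivative atoms.

Plot each amino acid's standard residuals against run order and peak size, then correct offset, drift and size dependence where present. Flag peaks outside the standards' size range and duplicates differing by more than about 1‰. Inspect phenylalanine especially, since it is small and prone to coelution. Average accepted duplicates and report their precision.

Make glutamic acid (often labelled Glx) minus phenylalanine your main response, with phenylalanine alone indicating feeding baseline, though diet can raise it too. Check the result using averaged trophic amino acids against phenylalanine and lysine. These contrasts can miss modest diet differences, so also cluster the amino acid profiles (Euclidean distance, complete linkage).

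Keep absolute trophic position secondary, because the usual 7.6‰ discrimination factor tends to underestimate it in whales. Proline may do better in skin, using 1 + (Pro − Phe − 3.1)/4.5. Its reliability varies between species, so check it against known minke diets and compare only within one population.

Fit something like lm(glx_phe ~ age + sex + region + day_of_year), using length or maturity if ages are missing. Seventy animals support few extra terms, so choose them beforehand and check that age and sex aren't confounded with analytical batch. Analyse nursing calves separately, and remember that pregnancy and fasting can mimic diet differences.

Report effects with confidence intervals, interpret them as recent months of feeding, and have an isotope specialist review your quality control plots before you write.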